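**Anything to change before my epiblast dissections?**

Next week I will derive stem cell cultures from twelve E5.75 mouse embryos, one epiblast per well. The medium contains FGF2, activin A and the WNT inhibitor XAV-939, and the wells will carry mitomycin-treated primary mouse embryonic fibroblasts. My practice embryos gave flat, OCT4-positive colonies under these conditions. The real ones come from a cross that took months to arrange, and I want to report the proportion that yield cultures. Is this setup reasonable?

**Best answer**

Yes, keep it. Primary fibroblast feeders become a problem when you grow chicken blastoderm cells in FGF2 with WNT inhibitors. Those cells mostly differentiate on them, so the STO line is the better starting feeder for that job. Your embryos are mouse, however, and primary embryonic fibroblasts are a standard support for mouse epiblast stem cells. The chicken preference gives you no reason to switch. Use the feeder batch you practised with, seed each epiblast separately, and divide the number yielding stem cell colonies by the number plated.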